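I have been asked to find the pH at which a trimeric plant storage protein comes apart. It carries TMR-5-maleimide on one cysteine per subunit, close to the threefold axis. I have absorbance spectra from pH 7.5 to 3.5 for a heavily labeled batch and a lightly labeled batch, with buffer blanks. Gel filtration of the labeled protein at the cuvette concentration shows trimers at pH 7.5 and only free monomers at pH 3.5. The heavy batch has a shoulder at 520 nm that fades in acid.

The main step is to plot A520/A554 against pH and read its fall as the subunits separating. The shoulder comes from stacked rhodamine pairs, called H-dimers, which need two dyes in contact.

Could the direction mislead me? It can when short-tethered dyes sit in a rigid bundle that loosens while staying assembled. They gain the freedom to lie face to face while still within reach, so stacking may grow as the sites move apart. I would then need homo-FRET anisotropy to judge separation. But my acid state consists of free monomers, each with at most one dye. No gain in freedom lets a dye stack with a partner that has diffused away, so the ordinary analysis applies.

1. I will subtract the blanks and check the baseline near 700 nm, since scattering would distort the ratio.

2. I will calculate R = A520/A554 at each pH for both batches. The light batch should stay nearly flat, showing that acid has little direct effect on the dye.

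3. I will fit the heavy batch to R = Racid + (Rneutral − Racid)/(1 + 10^(h(pHmid − pH))), where Racid and Rneutral are the plateaus and h sets the steepness.

4. I will inspect the residuals and confirm that the data reach both plateaus. Racid should approach the ratio of the light batch, because both represent mostly isolated dyes.

5. I will report pHmid with its uncertainty as an apparent midpoint, since an absorbance ratio is not exactly linear in the fraction dissociated. I will also state the protein concentration and labeling level, because dissociation depends on concentration and stacked dyes can help hold subunits together.

The spectra I already have are enough for this job.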